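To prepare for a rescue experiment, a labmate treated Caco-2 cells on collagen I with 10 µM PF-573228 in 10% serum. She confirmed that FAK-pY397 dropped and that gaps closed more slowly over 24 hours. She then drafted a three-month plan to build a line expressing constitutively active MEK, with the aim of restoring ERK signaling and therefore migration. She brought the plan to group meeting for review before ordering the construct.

The plan sets out to restore a signal that nobody has shown to be lost. Under these conditions, the drug can drive Caco-2 phospho-ERK upward in the first hour and to around twice control by the next day, despite reduced pY397 and slower closure. She could spend three months adding ERK activity to cells that already have extra.

The response is not universal. FAK inhibitors lower phospho-ERK or leave it alone in some other lines, and slow closure can accompany either a rise or a fall.

Before ordering, she should collect treated and vehicle cultures at both one hour and 24 hours, using her migration conditions. She should probe phosphorylated and total FAK and ERK, express each phospho/total ratio relative to vehicle from the same hour, and test for change in either direction.

A fall would justify the rescue. A rise would remove its premise, and the next job would be a dose series plus FAK knockdown or an unrelated inhibitor, to learn whether the overshoot is on target.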